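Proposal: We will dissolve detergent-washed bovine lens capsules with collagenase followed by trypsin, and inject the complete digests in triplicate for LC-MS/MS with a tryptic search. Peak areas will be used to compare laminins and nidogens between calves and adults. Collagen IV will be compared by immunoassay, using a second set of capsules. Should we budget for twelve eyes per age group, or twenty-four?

Review: The second set seems to exist only because processing is expected to wipe out a signal. Yet plentiful targets often stay detectable after harsh treatment, since a small surviving portion is enough. Strongly expressed fluorescent proteins, for example, can still glow in formalin-fixed paraffin sections, probably because so much was there initially.

Collagenase does cut the collagen helix into pieces that a tryptic search misses, but the resistant NC1 end domains probably still supply strong peptides. You may be doubling your tissue order to obtain a comparison already in your files.

In whole digests of retinal vascular membranes, collagen IV stays among the leaders, at roughly 13–21% of matrix peak area. Lens capsule may differ, so pilot one before ordering. Confirm that it dissolves completely, that collagen IV is prominent, and that α1:α2 is near 2:1. If it passes, budget for twelve per group and take relative collagen IV signal from the same runs.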